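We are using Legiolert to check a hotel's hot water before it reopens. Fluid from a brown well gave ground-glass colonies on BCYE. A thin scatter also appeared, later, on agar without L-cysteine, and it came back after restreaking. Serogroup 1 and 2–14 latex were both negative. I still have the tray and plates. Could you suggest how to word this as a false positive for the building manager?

Write "presumptive L. pneumophila, identification pending" for now. Some environmental strains grow weakly without cysteine, even after subculture, and also escape both latex reagents. Your two tests could therefore be wrong about the same isolate.

1. Spin 1 mL of the well fluid at 13,000 × g for two minutes. Resuspend the pellet in 200 µL of water and heat it at 95°C for ten minutes.
2. Put 1 µL into a 10 µL L. pneumophila mip qPCR. Alternatively, run a colony in duplicate by MALDI-MS, requiring at least one score above 2.00. A result of "no identification" is inconclusive.
3. If either method identifies the species, report it as confirmed and mention the unusual reactions. Seek agreement from both if the count exceeds your action level.
4. Otherwise, test the remaining positive wells and any positive dilution trays before declaring a false positive.

The evidence for this behavior comes from groundwater in one region and does not cover hot water systems. Only species testing will show whether it explains your isolate.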